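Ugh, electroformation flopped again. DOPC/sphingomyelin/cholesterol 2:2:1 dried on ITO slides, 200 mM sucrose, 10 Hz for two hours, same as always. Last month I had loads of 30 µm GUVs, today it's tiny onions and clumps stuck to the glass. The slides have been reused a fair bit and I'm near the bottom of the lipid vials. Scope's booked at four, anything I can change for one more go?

My best bet is worn ITO, followed by degraded or concentrated lipid dregs. With one go left, change both.

1. Use new slides. Otherwise, take the lowest-resistance ones, clean with ethanol and water, and dry fully.

2. Open fresh lipids if you can, especially DOPC, which oxidizes. If not, use about half as much, since evaporation concentrates stocks and thick films give onions.

3. Spread about 10 µL of 1 mg/mL thinly over a few square centimeters of warm slide, then dry under vacuum for 30 minutes.

4. Fill with fresh, prewarmed sucrose and grow at 55 to 60 °C, checked at the chamber, since sphingomyelin needs the heat.

5. Run 10 Hz at about 1 V per mm of gap for 60 to 90 minutes. Check the voltage at the slides with a multimeter, as a bad contact looks just like this. Finish with 2 Hz for 15 minutes to detach, and leave 30 minutes to cool.

Peek after 30 minutes, when vesicles should be swelling. As a parallel backup, dry 5% PVA onto a coverslip, spread lipid on top and swell in 60 °C sucrose for 30 minutes. If only that works, blame the slides or contacts. Harvest with a cut tip into osmotically matched glucose so the GUVs settle quickly.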